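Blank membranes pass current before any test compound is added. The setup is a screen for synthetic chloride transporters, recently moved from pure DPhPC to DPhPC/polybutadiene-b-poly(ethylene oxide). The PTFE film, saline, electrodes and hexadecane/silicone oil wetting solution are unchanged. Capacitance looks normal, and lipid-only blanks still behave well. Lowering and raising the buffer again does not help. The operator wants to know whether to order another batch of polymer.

Blank current arises when ions cross the membrane or slip past its edge, which rests on oil left by the wetting solution. That oil must suit the membrane. DPhPC seals with or without silicone oil, whereas this hybrid reportedly leaks with it and seals on hexadecane alone. Good lipid blanks therefore cannot clear the solution, and refolding retains the same oil.

1. Fit a new film in a chamber free of silicone residue.
2. Apply one drop of 4% v/v hexadecane in pentane and let it dry for two minutes.
3. Form the hybrid and rest it for five to ten minutes.
4. Subtract the steady current at zero voltage from that at 100 mV. Aim for less than 10 pA, with a capacitance that excludes an oil plug.
5. Make several independent membranes of each composition with each solution. Leakage restricted to hybrids on silicone oil identifies an incompatibility.

Do not skip the last step, since the effect is described only qualitatively, for one short copolymer. Investigate the polymer batch if hybrids also leak without silicone.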